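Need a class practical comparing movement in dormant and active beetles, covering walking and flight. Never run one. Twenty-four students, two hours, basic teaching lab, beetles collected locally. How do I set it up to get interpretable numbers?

I'd use one species, with twelve pairs of students each scoring walking and take-off in three dormant and three active beetles. That gives 36 per group. Harlequin ladybirds are a good choice if available, since you can collect winter clusters easily.

1. Collect about 100 from overwintering sites. Keep half dark at 5 to 8 °C. Give the rest two to three weeks at 22 to 25 °C with 16 hours of light, water and aphids or Ephestia eggs. Feeding and mating indicate activation.

2. Pilot ten of each a week ahead. If fewer than half the active ones fly, try more warmth and light.

3. Bring both groups to room temperature two hours before class, or you will mostly measure chilling. Put them in individually coded tubes so scoring is blind, and avoid anaesthetic.

4. Spend 20 minutes on briefing and practice with spare beetles.

5. Allow 30 minutes for walking. Put each beetle in a 9 cm Petri dish over a 1 cm grid, let it settle for two minutes, then count lines crossed in one minute.

6. Allow 40 minutes for flight. Release each onto an upright stick in a mesh cage or large clear tub, under a lamp at 25 to 28 °C. Record whether it takes off within three minutes, and when. Opening the wing cases alone doesn't count.

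7. Use the last 30 minutes to pool results, with one row per beetle. Compare crossings with a Mann-Whitney test and proportions flying with Fisher's exact test. Keep the zeros, and record bench temperature.

These numbers will reveal large differences, such as 25% versus 65% flying. Remind students that take-off measures willingness, so a non-flier may still be capable, and that the groups also differ in feeding history.

If take-off stays rare in the pilot, use three standard drops over a soft surface and score powered flight. Dormant beetles that can fly may ignore drops too, so if yours are a species that avoids wetness, as some darkling beetles do, also pilot a wet earthen tile standing in water, which makes flight the way out. Outside winter, compare fed and unfed beetles instead, since briefly chilling active ones doesn't make them dormant.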